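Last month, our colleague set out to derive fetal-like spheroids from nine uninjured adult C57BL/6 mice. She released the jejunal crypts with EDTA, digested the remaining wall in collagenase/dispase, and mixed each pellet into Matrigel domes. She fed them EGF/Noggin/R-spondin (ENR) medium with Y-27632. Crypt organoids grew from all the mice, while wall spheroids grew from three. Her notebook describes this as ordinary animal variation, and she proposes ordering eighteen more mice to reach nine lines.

Patchy yields like these arise when wall cells are enclosed in gel before they can attach, so the failures are probably avoidable. Before ordering mice, she should spread the next digest in liquid ENR over set Matrigel and incubate it for an hour at 37°C. She should then remove the liquid, cap with Matrigel, let it set, and add ENR with 10 µM Y-27632. Merely adding gel beneath her domes would omit attachment. Most or all mice should become productive. Independent confirmation is lacking, so she should keep some of that digest in domes for comparison.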